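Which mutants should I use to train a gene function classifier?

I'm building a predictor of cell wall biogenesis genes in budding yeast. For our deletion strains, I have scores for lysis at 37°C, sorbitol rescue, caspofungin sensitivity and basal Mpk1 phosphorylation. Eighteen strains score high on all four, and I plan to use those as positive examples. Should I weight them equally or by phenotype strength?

Either weighting could teach your model to call glycerol regulators wall genes, because excess turgor produces those same scores despite a fortified wall. Verify the labels first. Against wild type, measure each strain's Zymolyase lysis curve, with no-enzyme controls, and its unstressed intracellular glycerol per OD. Then delete both GPD1 and GPD2 and rescore. Keep strains with fast digestion, normal glycerol and no suppression as positives. Label those with slow digestion, high glycerol and suppression as glycerol homeostasis candidates. Leave mixed or untested cases out of training.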